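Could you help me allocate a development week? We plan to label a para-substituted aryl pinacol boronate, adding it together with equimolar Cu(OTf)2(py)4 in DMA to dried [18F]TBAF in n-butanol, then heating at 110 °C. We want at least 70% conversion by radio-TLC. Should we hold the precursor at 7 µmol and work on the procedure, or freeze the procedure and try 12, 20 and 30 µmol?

Your procedure introduces the metal to its organic partner before it has had any time alone with the other reactant. When one component has to bring two others together, the first encounter can affect which species are present once heating starts. An unfavourable sequence may then pass for a shortage of material, because adding more partly makes up for it.

Here the copper has to engage both fluoride and boronate. It probably accepts the aryl group more readily after forming a copper–fluoride complex, although that explanation is unproven. Your loading series could well climb convincingly and commit you to far more precursor than the reaction needs.

So hold at 7 µmol, and change one thing: stir the copper with the fluoride before the boronate goes in. At low loading this can roughly double conversion. Take up the dried [18F]TBAF in 200 µL of n-butanol, add about 4.9 mg of copper complex in 100 µL of DMA, and stir for 5 minutes at room temperature. Then add the boronate in 300 µL of DMA and heat at 110 °C for 10–15 minutes. The evidence for the gain is narrow, so run both orders in replicate on your compound. If you still fall short of 70%, explore higher loadings with the pre-stir in every vial.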